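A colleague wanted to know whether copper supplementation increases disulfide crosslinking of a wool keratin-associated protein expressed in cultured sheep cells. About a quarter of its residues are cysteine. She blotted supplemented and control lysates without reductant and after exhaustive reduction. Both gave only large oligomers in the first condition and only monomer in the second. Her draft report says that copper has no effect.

Compare the lysates again at several matched reductant doses before accepting that conclusion. One disulfide keeps a subunit in an oligomer just as several do, so both original conditions could conceal a difference. Partial reduction should release lightly linked subunits first. Block thiols at lysis with N-ethylmaleimide, then try 0, 1, 4, 10 and 30% β-mercaptoethanol, an untested starting range, heating everything identically. Even 4% may reduce this protein only partly. Compare oligomer as a share of total signal where the control shows both forms, and confirm any difference in resistance with fresh cultures.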